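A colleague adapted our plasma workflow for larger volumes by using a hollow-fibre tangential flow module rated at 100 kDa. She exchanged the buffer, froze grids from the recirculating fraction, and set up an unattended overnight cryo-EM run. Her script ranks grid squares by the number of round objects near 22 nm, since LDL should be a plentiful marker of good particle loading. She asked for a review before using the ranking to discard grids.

Plasma held behind a 100 kDa membrane remains rich in protein, whichever way the liquid flows. Immunoglobulins and fibrinogen are retained, and albumin clears incompletely. Projected through the ice, these molecules form a granular pattern that obscures LDL. The script could therefore reward protein texture and reject usable squares.

She should rank squares on thin vitreous ice and VLDL, which remains discernible as filled 30–80 nm spheres lacking a bilayer. The threshold should come from pilot counts, and the picks should be checked against hand-annotated images of this preparation. Objects of 18–25 nm can be logged as putative LDL. Vesicles will be too infrequent to serve as a criterion.

If she wants cleaner VLDL and vesicle images, a 35 nm size exclusion column will provide them, at the cost of depleting LDL and HDL. LDL sizing calls for NMR or a separately piloted isolation.

Support for the masking is qualitative, and her module may wash differently from a spin filter. Imaging the same quantity of purified LDL in buffer and in her retentate would test it.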